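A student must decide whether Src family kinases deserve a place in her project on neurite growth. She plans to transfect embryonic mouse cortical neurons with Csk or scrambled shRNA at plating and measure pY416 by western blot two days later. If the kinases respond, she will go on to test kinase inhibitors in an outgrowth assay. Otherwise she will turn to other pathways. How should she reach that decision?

Her decision depends on what a band adds up. Call the total active kinase T, and the fraction attached to surface proteins f. A lysate band has intensity I = aT, where a covers loading and detection. In these neurons, Csk knockdown raises f while barely changing T. Since f appears nowhere in I, a lysate blot could make her abandon kinases that do respond.

She needs a second signal that contains f. Capturing surface proteins gives P = bfT, where b also covers labeling and recovery. Dividing gives P/I = (b/a)f. If labeling, capture and loaded proportions match across conditions, the constants cancel:

(P/I in knockdown) / (P/I in control) = f in knockdown / f in control.

The procedure follows from these terms.

1. To tag only surface proteins, treat intact paired cultures with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Quench twice with 50 mM glycine in PBS.
2. To preserve the attachments that define f, omit SDS. Lyse in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. After an hour on ice, sonicate and spin at 5,000 × g for five minutes at 4°C.
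3. Save some supernatant for I. For P, incubate the rest with 1% streptavidin-Sepharose slurry for an hour at 4°C, then wash with 50 mM Tris, 150 mM NaCl and 2 M urea.
4. Blot both for pY416 on one membrane. Report P and I as well as P/I, because a rise in T alone cancels on division.

A higher ratio means that a larger share of active kinase associates with surface proteins. It does not say how that came about or whether it affects neurites. If the ratio rises reproducibly, she should proceed to the outgrowth assay, even with a flat input.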